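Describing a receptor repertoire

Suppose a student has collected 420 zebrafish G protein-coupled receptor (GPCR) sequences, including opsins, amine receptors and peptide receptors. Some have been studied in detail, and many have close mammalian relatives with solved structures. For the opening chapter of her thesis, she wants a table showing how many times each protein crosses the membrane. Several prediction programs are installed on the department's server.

It is tempting to choose the program with the best published accuracy. That figure, however, comes from a benchmark stripped of redundant sequences. A family is full of near repeats, so a weakness that costs one benchmark error can spoil hundreds of counts. A respected program may hold steady, or it may get only about half the family right. Neither homolog profiles nor a famous fold tells you which will happen.

The student should therefore measure accuracy herself. She removes signal peptides, which can pass for helices, and constrains the new N-termini to be non-cytosolic. She then runs several different algorithms and records, for each large subfamily, the fraction of well-characterized members that each counts correctly.

For her table, curated annotations will serve where they exist, although many are themselves predictions. Elsewhere she should use a consensus, weighting each predictor by its accuracy between 0 and 1 and experimental topology by about 20. Any count other than seven needs inspection.

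The evidence comes from older programs and varies between laboratories, so check whether the problem affects your own sequences.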